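An ATG2A mutant can be present in normal amounts, in the right place, and still grip a second membrane poorly. If it was designed only to stop moving lipids, its failure in cells makes lipid movement look more necessary than the evidence allows. One edit can damage two activities that share a structure.

Exercise.

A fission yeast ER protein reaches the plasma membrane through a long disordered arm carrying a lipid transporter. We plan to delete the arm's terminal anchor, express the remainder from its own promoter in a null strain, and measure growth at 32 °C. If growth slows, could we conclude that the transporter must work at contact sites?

Solution. Contact-site positioning corresponds to lipid movement, the intended casualty. The protein's integrity corresponds to membrane grip, which is merely assumed to survive. Slow growth could therefore overstate the importance of position.

Budding yeast Ist2 gives grounds for suspicion. Without its terminal anchor it can mislocalize and look aggregated, while a replacement anchor rescues it, suggesting that its arm needs attachment at each end. Laboratories' findings are mixed, so check this protein directly.

Image tagged full-length and truncated versions with an ER marker. If weak signal or stray puncta recur, pilot the untested option of grafting the transporter-binding region onto another ER protein, about 40 residues from the membrane. Interpret growth only after seeing both construct and transporter in the general ER, including the nuclear ring.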